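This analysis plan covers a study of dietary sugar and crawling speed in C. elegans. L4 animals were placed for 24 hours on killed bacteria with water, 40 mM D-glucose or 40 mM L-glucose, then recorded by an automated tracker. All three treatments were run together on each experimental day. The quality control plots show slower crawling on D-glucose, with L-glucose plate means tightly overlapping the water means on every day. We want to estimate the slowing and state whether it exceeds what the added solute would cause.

Choice of comparator. L-glucose becomes misleading as a sole osmotic control when it changes the outcome itself. Its effect could then reflect either osmolarity or an activity common to both glucoses, and equimolar sorbitol would be required to separate them. In these recordings, L-glucose tracks water while supplying the same solute concentration as D-glucose. We will therefore use the conventional comparison with the existing groups.

Step 1. We will apply the same track quality criteria to every recording, with treatment labels hidden, and average speed within each plate. Worms sharing a plate are not independent replicates.

Step 2. We will fit a linear model to the plate means, with treatment as the factor of interest and experimental day as a block. We will inspect the residuals for unequal variance and outlying plates.

Step 3. We will report L-glucose minus water with its 95% confidence interval. This puts a numerical bound on the agreement visible in the plots, which a nonsignificant test alone would not do.

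Step 4. We will estimate D-glucose minus L-glucose as the primary contrast, with its 95% confidence interval. It measures the slowing at matched osmolarity. D-glucose minus water will be given as the total effect, and the two should be close.

Step 5. We will plot every plate mean by day and express both effects in speed units and as percentages of the water mean.

Step 6. If the primary interval lies below zero, we will conclude that added osmolarity is unlikely to account for the slowing and that metabolism or stereospecific recognition is probably involved.

Scope. Killed food makes bacterial use of the sugar an unlikely explanation, but the design does not identify a pathway in the worm. The conclusion applies to crawling speed at this dose and duration, and any other phenotype will need its own comparison of L-glucose with water.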